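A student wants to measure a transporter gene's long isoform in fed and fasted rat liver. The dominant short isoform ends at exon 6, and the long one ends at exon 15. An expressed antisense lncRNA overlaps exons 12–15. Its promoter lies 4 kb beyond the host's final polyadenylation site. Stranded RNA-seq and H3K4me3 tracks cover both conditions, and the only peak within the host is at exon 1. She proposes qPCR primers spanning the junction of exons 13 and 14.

Question 1. Locate the antisense promoter relative to the host's exons. Could it supply a competing sense template?

It could not. Distal primers mislead when an antisense promoter inside a gene also drives a sense RNA that splices a new first exon onto the host's later exons, as in mouse cardiac Trdn. The forward primer then has to sit upstream of that promoter. Here the promoter lies past the end of the gene, so any sense RNA from it would travel away from exons 13 and 14. The chromatin tracks suggest no other internal start.

Question 2. Does the overlapping lncRNA spoil her assay?

It does not. An RNA copied from the opposite strand lacks the host's spliced junction. Her primers require that junction, which the short isoform also lacks, so she should use them as proposed.

Question 3. How should she calculate the effect of fasting?

After the usual efficiency and no-reverse-transcriptase checks, she calculates Q = E^(Cq of fed calibrator − Cq of sample), where E is the amplification factor per cycle. She divides by the corresponding value for a stable reference gene and compares the groups.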